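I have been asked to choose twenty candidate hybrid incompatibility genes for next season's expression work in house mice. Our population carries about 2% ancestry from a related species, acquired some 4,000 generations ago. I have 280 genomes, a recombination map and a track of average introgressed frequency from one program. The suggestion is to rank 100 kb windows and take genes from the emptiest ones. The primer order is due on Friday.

My shortlist depends on whether those windows are really empty. Tracts this old average about 1/4,000 Morgan, and a short one overlooked in every carrier leaves a hole however many mice I average. Such holes should be commoner where recombination is high, so I could end up ordering primers for the program's blind spots.

Before ranking, I will run two more callers and build tracks from both mean posteriors and thresholded calls. On a shared even grid, I will apply the maximal overlap Haar wavelet transform to each chromosome, which separates fine variation from broad variation. Then I will correlate the tracks' coefficients at each scale, weighting chromosomes by length and jackknifing over them.

I expect weak agreement at 100 kb and good agreement only across several megabases, though that expectation rests on limited evidence and my own comparison must set the limit. I will rank regions at scales where the tracks agree, keeping those depleted in all of them. If each holds dozens of genes, choosing twenty will require independent evidence, such as expression in the testis.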